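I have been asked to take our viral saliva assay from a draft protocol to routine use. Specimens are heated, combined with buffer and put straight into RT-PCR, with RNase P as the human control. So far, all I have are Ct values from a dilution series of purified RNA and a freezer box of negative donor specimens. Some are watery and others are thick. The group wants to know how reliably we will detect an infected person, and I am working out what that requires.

Purified RNA cannot tell me what saliva does to the reaction. My biggest concern is the transfer: homogenizing a specimen seems careful, yet suspended solids can raise Ct enough to hide an infection. Once the heated saliva is buffered and mixed, I'll leave the rack alone for a minimum of five minutes and draw only supernatant, keeping my tip well above the deposit.

This hasn't helped consistently across laboratories, so I need my own comparison. Before processing, I'll add inactivated virus to a few dozen negatives at roughly a million copies per mL. Pooling would conceal the difficult donors, so I'll keep them apart. Each gets replicate wells, both stirred up and settled. I'll count detections and calculate the delay as observed Ct minus expected Ct. At full efficiency, apparent loss is 2 raised to that delay, so seven cycles means over a hundredfold.

I still expect misses, and neither appearance nor normal RNase P will identify them. For doubtful negatives, I'll spike a separate aliquot. If that fails, or infection still seems likely, I'll extract RNA.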